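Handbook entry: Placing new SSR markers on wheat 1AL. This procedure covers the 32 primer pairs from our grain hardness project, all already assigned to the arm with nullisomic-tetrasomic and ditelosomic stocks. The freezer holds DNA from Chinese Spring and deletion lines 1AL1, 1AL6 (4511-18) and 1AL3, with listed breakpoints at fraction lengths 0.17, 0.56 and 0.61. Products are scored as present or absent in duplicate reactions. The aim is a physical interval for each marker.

Calling every band in 1AL6 proximal would misplace some distal markers, because this line retains some sequences from beyond 0.61. Cytology measures the shortened chromosome, whereas PCR finds its target anywhere in the genome. Duplicates simply repeat the misleading band.

1. Run every marker on all three lines, with several known distal markers spread along the arm. A single control could miss the retained material.
2. Order the lines by breakpoint and check that losses are nested. Anything absent from 1AL3 should be absent from both shorter lines, so reproducible exceptions reveal an unreliable boundary.
3. Assign bins from 1AL1 and 1AL3, keeping 1AL6 supplementary. Presence in both means centromere–0.17, presence in 1AL3 alone means 0.17–0.61, and absence from both means 0.61–1.00.
4. Do not group the markers missing from 1AL6 into a sub-bin, because they need not be neighbors.
5. Compare the bins with linkage positions as an independent check, expecting broad agreement.

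The evidence on 1AL6 is limited and the mechanism is unconfirmed. Step 2 shows how our own seed lot behaves.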